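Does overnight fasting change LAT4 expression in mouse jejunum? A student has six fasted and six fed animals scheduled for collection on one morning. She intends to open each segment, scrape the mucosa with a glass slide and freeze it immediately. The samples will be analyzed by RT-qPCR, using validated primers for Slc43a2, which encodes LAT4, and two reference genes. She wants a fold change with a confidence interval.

The right collection procedure follows from which molecule produces the signal. When LAT4 protein is blotted, scraping can leave too little intact transporter, probably because damaged cells mix with digestive proteases. That is the reason for washing the tissue and detaching villi in cold EDTA before a blot.

Here the signal comes from RNA. Cleaving the transporter does not remove its transcript, so the student should scrape as planned. RNA is threatened by RNases, which she controls through rapid freezing and denaturing lysis.

1. Take the same jejunal region from each mouse, alternating between fed and fasted animals.
2. Flush with ice-cold PBS, open on a chilled surface and scrape with a clean slide, using consistent pressure.
3. Snap-freeze immediately in RNase-free tubes and store at −80°C.
4. Homogenize in a guanidinium-based reagent without letting the sample thaw first. Purify the RNA and treat it with DNase.
5. Check concentration and integrity, then reverse-transcribe equal amounts.
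6. Amplify all three genes in technical replicates, including controls without template and without reverse transcriptase. Confirm that fasting leaves the reference genes stable.

The calculation follows from amplification. If the product doubles every cycle, the starting amount is proportional to 2^(−Ct). Dividing the target by the references therefore amounts to subtracting their cycle numbers, so for each mouse, ΔCt = target Ct − mean reference Ct.

Subtract the fed group's mean ΔCt from the fasted group's mean to obtain ΔΔCt. The fold change is 2^(−ΔΔCt). Calculate the confidence interval on the ΔΔCt scale, with mice as the replicates, and transform its endpoints in the same way. If amplification departs appreciably from doubling, use the measured efficiencies. Report the result as a change in mucosal transcript abundance.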